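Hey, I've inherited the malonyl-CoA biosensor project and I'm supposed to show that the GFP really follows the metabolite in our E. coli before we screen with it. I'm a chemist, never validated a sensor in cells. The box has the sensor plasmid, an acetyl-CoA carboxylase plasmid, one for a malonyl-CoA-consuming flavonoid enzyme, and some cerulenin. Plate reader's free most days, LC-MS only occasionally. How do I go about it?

Push malonyl-CoA up and down by independent routes, then check that GFP tracks LC-MS measurements from the same cultures.

1. Check that the plasmids have compatible origins and different markers. Get a constitutive GFP control, since these treatments also affect growth and expression.
2. Start with cerulenin, which raises malonyl-CoA by blocking fatty acid synthesis. Try 0 and roughly 5 to 100 µM at OD600 0.2, with matched solvent and three independent colonies.
3. Read OD and GFP every 15 minutes for eight hours, shaking, ideally in supplemented M9. Subtract medium and nonfluorescent cell backgrounds, and compare GFP/OD at doses that allow growth.
4. Titrate carboxylase induction against empty vector. GFP should rise, but go gently because overexpression is toxic.
5. Express the flavonoid enzyme, which should lower GFP, most visibly from an elevated baseline. If it's chalcone synthase, it needs coumarate and a CoA ligase. A drop alone is inconclusive, since overproducing an enzyme can dim a reporter nonspecifically even when growth is normal. That varies between systems, so check yours against the constitutive control and LC-MS.
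6. Use your LC-MS slot on five or six conditions spanning the response, in triplicate. Quench quickly in cold acidic solvent, ideally with labelled internal standard, as malonyl-CoA degrades readily. Sample somewhat before the GFP reading, which lags.

You're ready to screen if GFP rises consistently with measured malonyl-CoA across treatments while the constitutive control stays fairly flat. If GFP doesn't move, LC-MS will distinguish an unchanged pool from an unresponsive sensor.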